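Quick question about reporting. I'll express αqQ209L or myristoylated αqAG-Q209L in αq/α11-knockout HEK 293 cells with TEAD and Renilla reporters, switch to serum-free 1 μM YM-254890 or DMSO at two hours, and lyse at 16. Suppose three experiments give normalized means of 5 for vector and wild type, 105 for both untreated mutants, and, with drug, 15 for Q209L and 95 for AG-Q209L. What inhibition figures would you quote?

I first need to decide what counts as complete inhibition. Vector and wild type both read 5, so that much signal exists without the active mutant, and each mutant contributes 100 units above it. Simply dividing treated by untreated values would give reductions of about 86% and 10%, but would count background as signal that the drug had failed to remove.

Before subtracting, I want to check whether anything else in the wells moves these numbers. DMSO and the medium change are shared by both arms. Serum withdrawal lowers TEAD activity by removing stimuli such as lysophosphatidic acid, but that is already reflected in the baseline. YM-254890 could in principle affect cell health or luciferase itself, yet a general effect large enough to take 105 down to 15 would hardly leave the other mutant at 95. Loss of drug to plastic or breakdown would likewise affect both, and the Q209L response shows that enough remained active.

Renilla is the other component I would not assume to be inert, since its promoter can respond to signalling. If the drug changed Renilla by 20% in the Q209L wells, though, the corrected inhibition would move only about three points. Erasing the contrast would need a roughly sixfold, construct-specific distortion, which is unlikely and would be obvious in the raw counts. The small fall for AG-Q209L is more vulnerable to modest shifts, so I would not make much of it.

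I would quote 90% inhibition for Q209L, from (105 − 15)/(105 − 5), and 10% for AG-Q209L, from (105 − 95)/(105 − 5), described as inhibition of baseline-subtracted, Renilla-normalised TEAD activity at 1 μM. I would calculate these within each experiment to show their spread, and describe AG-Q209L as largely resistant without claiming that its 10% differs from zero.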